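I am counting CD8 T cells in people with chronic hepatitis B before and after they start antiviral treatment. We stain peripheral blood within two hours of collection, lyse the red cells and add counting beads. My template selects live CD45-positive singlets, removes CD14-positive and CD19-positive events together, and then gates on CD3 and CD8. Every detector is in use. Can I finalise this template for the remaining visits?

Yes, keep your template. Excluding CD14 becomes costly in material such as liver or ascites, where real CD8 T cells can display CD14 that seems to come from myeloid cells. You are staining fresh blood, which contains very few such cells, so the loss should be negligible. Hold the gates constant across visits and calculate counts from your beads as usual. Even in liver, different groups find different amounts, so if you ever add biopsies, stain CD14 separately and measure the fraction in those.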